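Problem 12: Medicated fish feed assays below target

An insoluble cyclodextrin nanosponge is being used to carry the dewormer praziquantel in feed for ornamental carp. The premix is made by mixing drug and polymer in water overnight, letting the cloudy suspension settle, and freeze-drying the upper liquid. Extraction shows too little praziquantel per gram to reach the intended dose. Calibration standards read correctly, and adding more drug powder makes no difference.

Likely cause: The water is already saturated, so extra powder supplies no more dissolved drug. Any loaded polymer that settles is also lost.

Remedy: Load from absolute ethanol, unless a test portion of polymer dissolves or becomes gummy. Although ethanol weakens cavity binding, getting everything into solution seems more important. Use 10 mg praziquantel and 5 mg nanosponge per millilitre, stirring for two days away from light. Collect the solid by filtration and dry for three days at 25 °C.

Check: Assay against your existing premix. An order-of-magnitude improvement is possible, but needs confirming for this drug.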